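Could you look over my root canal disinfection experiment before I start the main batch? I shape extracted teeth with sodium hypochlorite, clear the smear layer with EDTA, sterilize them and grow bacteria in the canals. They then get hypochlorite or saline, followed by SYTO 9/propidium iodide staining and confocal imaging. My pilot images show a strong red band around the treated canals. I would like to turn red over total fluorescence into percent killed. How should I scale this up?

Shape the canals with saline instead, then use brief, sonically activated 17% EDTA and an ultrapure water rinse. Hypochlorite, especially alongside EDTA, can make dentin itself stain red in a band that fades outward and resembles killing. Your treatment arm still receives it, so expect that its ratio may run high, which saline controls cannot reveal. The evidence is mostly qualitative, so check by giving uninfected roots the full treatment and imaging them identically. Count only bacterial signal inside tubules, and use culture if you cannot separate it from stained matrix.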